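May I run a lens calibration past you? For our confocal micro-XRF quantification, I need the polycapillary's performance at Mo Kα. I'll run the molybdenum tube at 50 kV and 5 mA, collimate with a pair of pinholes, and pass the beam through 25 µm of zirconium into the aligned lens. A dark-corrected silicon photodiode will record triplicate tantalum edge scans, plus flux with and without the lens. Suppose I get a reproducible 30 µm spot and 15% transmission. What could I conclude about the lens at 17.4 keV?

Let me start with what reaches the diode, since it sums all energies into one current. For these to be 17.4 keV values, Kα would have to dominate that current both with and without the lens.

At 50 kV, the tube produces substantial bremsstrahlung, and the pinholes do nothing to its spectrum. Your zirconium passes roughly 75% of Kα and 30% of Kβ, but also roughly 30% at 10 keV, 65% at 15 keV and 65–85% at 30–40 keV. Much of the continuum therefore survives. Silicon's weak absorption of hard photons helps, but I would still expect tens of percent of the signal to come from outside Kα.

Would that cancel in the ratio? Only if the lens treated all energies alike, and it doesn't. Hard photons count in the direct beam but pass poorly through the lens, lowering the apparent transmission. Softer photons generally transmit better and focus more broadly, raising it and widening the spot. I wouldn't rely on those effects balancing, and triplicate scans will simply reproduce the bias.

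I'd repeat both measurements with an energy-resolving detector windowed on Kα at reduced flux, or put a monochromator ahead of the lens.

As it stands, 30 µm and 15% describe the lens averaged over this filtered spectrum and your diode's response. They are a rough guide at 17.4 keV, but not a calibration you can use for quantification.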